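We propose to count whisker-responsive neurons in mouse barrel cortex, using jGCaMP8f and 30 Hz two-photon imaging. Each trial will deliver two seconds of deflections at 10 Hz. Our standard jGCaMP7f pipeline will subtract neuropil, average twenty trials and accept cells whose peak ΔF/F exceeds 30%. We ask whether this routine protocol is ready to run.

Not quite, because it applies a fixed number to something other than what it was tuned on. Such numbers treat one material's typical behaviour as universal. In dual-energy CT, a body-size correction designed for iodine distorts calcium measurements, because calcium needs less correcting.

Here the 30% floor assumes jGCaMP7f-sized peaks. I suspect it will discard real responders and make the cortex seem sparsely active. Better single-spike sensitivity is no protection: for visual gratings at 30 Hz, jGCaMP8f reaches only about 0.4 times the jGCaMP7f peak. Sampling misses its brief maxima, and it probably builds up less over repeated spikes.

That ratio is not established for whisker stimulation, so please measure both indicators in healthy mice with your deflections and frame rate before transferring any amplitude norm. Replace the floor with a test for a stimulus-evoked increase, such as one-way ANOVA at P < 0.01, and judge responsive fractions against jGCaMP8f controls.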